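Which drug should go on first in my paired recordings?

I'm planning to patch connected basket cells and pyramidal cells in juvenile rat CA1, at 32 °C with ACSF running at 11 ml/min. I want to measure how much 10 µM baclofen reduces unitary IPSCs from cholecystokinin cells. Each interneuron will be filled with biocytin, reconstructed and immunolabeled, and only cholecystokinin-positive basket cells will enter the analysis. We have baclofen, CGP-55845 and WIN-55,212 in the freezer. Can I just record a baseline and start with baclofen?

Best answer: Yes, go straight from a stable baseline to baclofen, and leave the WIN in the freezer.

Drug order becomes an issue when you stimulate an unidentified axon extracellularly and need its CB1 sensitivity to tell you what it probably is. In juvenile rat CA1 at your temperature and flow, you could do that first with 2 minutes of 1 µM WIN, since sensitive IPSCs fall by about 40% and recover after roughly 5 minutes of plain washout. You, however, will fill and label the very cell you are driving. That identifies the input directly, so a cannabinoid screen would only use up time while you hold two cells.

Record 5 minutes of baseline, apply 10 µM baclofen for 5 minutes, and average the IPSCs from minutes 3–5, including failures. Then replace baclofen with 5 µM CGP-55845 for 5 minutes, looking for the recovery that separates inhibition from rundown. Process the slices as planned, and report the fractional reduction for the pairs whose interneuron proves to be a cholecystokinin basket cell.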